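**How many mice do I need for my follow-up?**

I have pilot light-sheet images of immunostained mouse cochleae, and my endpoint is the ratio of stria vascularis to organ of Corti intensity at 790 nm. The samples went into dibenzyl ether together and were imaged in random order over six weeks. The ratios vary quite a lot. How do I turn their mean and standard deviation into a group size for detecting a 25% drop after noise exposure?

**Best answer:** First plot those ratios against days in dibenzyl ether. Past one to two weeks, nonspecific strial fluorescence builds at 647 and especially 790 nm and can overwhelm true labelling, regardless of dye stability. Your mean and spread may both be inflated. Randomising merely distributes this artefact, and subtracting nearby background leaves it behind.

Estimate both quantities from cochleae imaged in their first week, with one value per mouse. If too few qualify, repeat the pilot. For 80% power at a two-sided 5% level, you need roughly 16 × (SD/difference)² mice per group, where the difference is a quarter of the valid control mean.

That number only applies if the follow-up avoids long storage too. Clear one session's worth at a time and image within seven days. You could instead run both pilot and follow-up in ethyl cinnamate, which holds for several weeks, provided the remaining pigment does not hide your target. Skip rocking, which can rupture the organ of Corti.

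The cutoff is approximate, so verify it using equally stored controls without primary antibody.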